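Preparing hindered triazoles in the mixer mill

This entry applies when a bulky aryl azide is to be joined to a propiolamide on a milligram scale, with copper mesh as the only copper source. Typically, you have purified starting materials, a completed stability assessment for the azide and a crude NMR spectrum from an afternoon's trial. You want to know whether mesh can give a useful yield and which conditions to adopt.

1. Include 1.0 equivalent of sodium ascorbate. Although metallic copper seems to need no reductant, adding it can roughly triple early yields.
2. Before loading, remove residual sodium azide, because it forms explosive products with copper or dichloromethane.
3. Allow 6–8 h at 30 Hz, because a brief, additive-free trial can understate the attainable yield severalfold.
4. Quantify conversion by NMR with an internal standard at 3, 6 and 8 h, and continue while it rises.
5. Keep an ascorbate-free control, since the supporting evidence is narrow and less hindered substrates may not benefit.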